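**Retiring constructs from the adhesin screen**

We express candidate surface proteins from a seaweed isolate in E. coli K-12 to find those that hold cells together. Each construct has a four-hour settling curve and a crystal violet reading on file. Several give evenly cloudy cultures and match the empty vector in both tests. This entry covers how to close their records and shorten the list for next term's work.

Neither test pressed cells together, so attachments needing close contact remain untested. Before retiring anything:

1. Spin 5 mL of each strain and the control (OD600 0.5, 3,200 × g, 5 minutes) to force contact.
2. Keep pellet and supernatant undisturbed, because resuspension erases the signal.
3. Roll at 33 rpm, so agitation is gentle and equal.
4. Follow OD600 at the top for two hours to track release.
5. Run three independent experiments. Retain constructs with consistently smaller areas under the curve than the control, since slower release suggests cohesion.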